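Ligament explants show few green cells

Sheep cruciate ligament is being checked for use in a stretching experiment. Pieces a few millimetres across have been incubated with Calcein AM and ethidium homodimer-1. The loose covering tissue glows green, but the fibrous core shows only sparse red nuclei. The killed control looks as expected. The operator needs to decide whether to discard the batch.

Living core cells may simply be unstained. Calcein AM can fail in dense matrix where ethidium still works, making healthy tissue appear almost entirely dead despite fine cutting. A killed control passes regardless.

Keep the batch and stain freshly dissected core and covering tissue. If either reads low, try 1 hour in 1 mg/mL Collagenase P at 37°C before the dyes. Judge identically treated explants only once every fresh region exceeds roughly 85% and killed tissue remains near zero. This remedy is borrowed from bovine discs and needs that validation in ligament.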